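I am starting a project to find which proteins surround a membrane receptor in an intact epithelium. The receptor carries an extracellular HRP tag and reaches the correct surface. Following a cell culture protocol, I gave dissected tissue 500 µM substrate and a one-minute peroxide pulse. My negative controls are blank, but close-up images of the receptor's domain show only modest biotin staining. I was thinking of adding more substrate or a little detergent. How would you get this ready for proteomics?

Hold off on both changes, because you may already be labelling too much. Under those conditions, the brightest biotin can lie on extracellular matrix several micrometres outside your close-up, despite the quoted radius of 20–300 nm. Radicals probably use up nearby targets and keep diffusing. Blank controls are no protection, as this also requires enzyme and substrate.

First, widen the view. Co-stain receptor and biotin, scan the entire tissue depth and measure how far apart their maxima lie. If your receptor sits beside matrix, add a bait far from it so that displacement becomes visible.

Next comes the essential change, which is to make fewer radicals. Compare 500, 50, 40, 20 and 10 µM substrate, always incubating for 30 minutes and reacting for one minute in 1 mM peroxide. Do not stop at 50 µM, which can still be excessive. You could instead shorten the pulse to 15 seconds.

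Quantify individual cells using R = (bait-domain intensity − background) / (matrix intensity − background). Adopt a condition that combines high R with aligned maxima and consistently visible signal.

To establish whether remote staining is on matrix, digest a labelled, fixed sample in 0.05% collagenase for 30 minutes. That staining should disappear, and turning up the laser may then reveal weak labelling at the receptor.

Repeat the dilution series whenever you change the preparation or the compartment. Whole organs may need several times more substrate than finely dissected pieces, whereas secretory pathway baits may need only about 5 µM biotin-phenol.

Finally, confirm your selected condition by microscopy before committing samples to proteomics. The suggested amounts come from a small body of imaging in one tissue, and the gain in specificity has not been verified by mass spectrometry. Let the match between bait and biotin in your own tissue decide.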